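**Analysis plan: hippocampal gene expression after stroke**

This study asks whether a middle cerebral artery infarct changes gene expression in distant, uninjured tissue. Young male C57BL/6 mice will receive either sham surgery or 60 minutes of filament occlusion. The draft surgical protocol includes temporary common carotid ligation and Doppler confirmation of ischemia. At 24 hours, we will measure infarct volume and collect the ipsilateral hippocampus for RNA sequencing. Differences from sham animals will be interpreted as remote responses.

We will keep the common carotid open, tie the pterygopalatine artery only during occlusion to curb collateral flow, and insert a filament with a 1.5 mm coating through the external carotid. Many of these mice need carotid flow to supply the posterior cerebral artery. Ligation or a long coating could therefore infarct the hippocampus, roughly doubling lesion volume and making direct injury look like a remote response. Because findings vary among laboratories, we will inspect a posterior section from every brain and report animals with hippocampal or thalamic infarcts separately.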